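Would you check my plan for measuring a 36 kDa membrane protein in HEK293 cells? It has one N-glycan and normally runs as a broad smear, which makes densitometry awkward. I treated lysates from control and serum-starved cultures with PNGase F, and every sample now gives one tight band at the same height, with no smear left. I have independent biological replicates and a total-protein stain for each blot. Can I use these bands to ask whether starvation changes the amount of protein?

Yes, go ahead with ordinary densitometry.

Small differences in height need attention when a sample may retain a sugar stub. Endo H leaves a 203 Da GlcNAc that can lift a membrane protein of this size above its PNGase F product. Someone trying to distinguish one sugar from none would therefore run both digests together to check the gel's resolution. All your samples received PNGase F, which takes off the whole glycan, and the collapse of the smear indicates that digestion worked. Your preparation creates no stub, so an Endo H lane would add nothing to the abundance measurement.

Use a dilution series to confirm that both the antibody signal and the total-protein stain are in their linear ranges. Measure each band on an unsaturated image, subtract local background, and divide by the total-protein signal for that lane. Keep control and starved samples from each replicate on the same blot, and calculate their ratio. Report the fold change with its uncertainty across independent cultures, stating that the lysates were deglycosylated before loading.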